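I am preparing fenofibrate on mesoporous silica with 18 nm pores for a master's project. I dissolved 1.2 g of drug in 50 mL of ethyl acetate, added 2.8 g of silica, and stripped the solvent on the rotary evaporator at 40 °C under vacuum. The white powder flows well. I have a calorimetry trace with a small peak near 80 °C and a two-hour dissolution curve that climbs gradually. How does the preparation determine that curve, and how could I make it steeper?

Start with what dissolves. Amorphous drug spread over pore walls releases quickly, while crystals release slowly. Your curve reflects both, since melting near 80 °C suggests crystals outside the pores.

Now consider how they probably formed. As solvent leaves, the solution concentrates, and the drug can either adsorb or crystallize. A cool solution saturates early, while much of the drug is still outside. A hot one keeps it dissolved longer. You therefore want hot liquid, and because pressure fixes the boiling temperature, warming the bath under vacuum will not provide it. The vacuum has to wait.

1. Make up the same mixture. Temperature can matter more than solvent choice, and ethyl acetate already suits this drug.
2. Rotate at about 50 rpm, vented to the atmosphere, with the bath hot enough to boil the solvent at 77 °C.
3. Continue until no liquid is visible, allowing up to about 30 minutes.
4. Only then dry below 10 mbar for 30 minutes, and check residual solvent. The best drying temperature is unsettled.
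5. Examine fresh and stored powder by calorimetry and X-ray diffraction, which can catch traces that calorimetry misses. Melting at 60–65 °C suggests crystals inside the pores.
6. Measure non-sink dissolution for two hours to catch precipitation. Even nearly amorphous powders can release very differently.
7. Compare the old and new curves with f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. Below 50, they differ.

Expect a gain of roughly twenty percentage points. Reduce your 30% loading only if the hot batch still falls short. With these pores, 20–30% is reasonable, while 35% risks recrystallization in storage.

The mechanism is inferred, and the effects of temperature and pressure have not been separated, so let your own curves confirm the benefit.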